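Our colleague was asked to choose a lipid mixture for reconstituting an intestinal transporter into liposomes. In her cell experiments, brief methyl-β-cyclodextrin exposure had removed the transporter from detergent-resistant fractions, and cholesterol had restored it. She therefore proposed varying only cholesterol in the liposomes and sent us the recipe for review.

The recipe assumes that cholesterol was what the cells lost. Yet mild exposure can displace proteins as phosphatidylcholine and sphingolipids decline, with bulk cholesterol unchanged, and added cholesterol may rescue by compensating. This varies across laboratories, so she should check her own membranes first. She needs all three classes measured per milligram of protein in vehicle, treated and rescued cells, with losses calculated as 1 − treated/vehicle. Any class that falls should be varied alongside cholesterol in the liposomes. Neither rescue nor a cholesterol assay alone can make that choice.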